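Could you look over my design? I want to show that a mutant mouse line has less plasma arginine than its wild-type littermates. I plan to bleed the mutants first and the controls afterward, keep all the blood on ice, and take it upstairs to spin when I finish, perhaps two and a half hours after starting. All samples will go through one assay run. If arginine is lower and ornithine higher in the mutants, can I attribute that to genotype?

Not with that schedule. After roughly two hours on ice, some mouse blood yields plasma with arginine below 20 µM and ornithine above 150 µM. The hold is the likely reason, probably because arginase converts one into the other. Your mutants would wait longest, so handling could produce the very result you hope for.

The main change is to put a centrifuge beside you. Draw into EDTA, spin each tube immediately, quick-freeze the plasma and store it at −80°C. Alternate the genotypes too, although that alone won't protect the concentrations.

If you must go upstairs in one trip, test the delay beforehand. Divide draws from several mice of each genotype, spinning one half at once and the other after the full two and a half hours on ice. Note hemolysis, freeze each plasma right after spinning, and assay them together. Lower arginine with higher ornithine in a held half confirms an artifact.

Keep the single trip only if the change in every pair is small beside the genotype difference you want to detect. Otherwise, spin as you go.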